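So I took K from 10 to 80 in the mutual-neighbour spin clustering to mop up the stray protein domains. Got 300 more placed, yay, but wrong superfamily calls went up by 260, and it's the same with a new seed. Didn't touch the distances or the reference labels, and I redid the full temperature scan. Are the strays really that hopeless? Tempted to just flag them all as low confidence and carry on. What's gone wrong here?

The strays may well be mostly right. Established clusters also gain links at K = 80, and my bet is that these blurred superfamily boundaries and spoiled assignments that were right at K = 10. The 260 is a net change across the dataset, so it needn't come from the newcomers.

Compare the two runs domain by domain, counting errors separately for domains placed in both, newly placed and dropped. Then act on what you find:

1. If previously correct domains went wrong, look for small superfamilies swallowed by larger ones, which flips their majority label. Freeze the K = 10 clusters that melt without splitting further, and replace each with the member having the smallest summed distance to the others. Cluster these representatives with the strays at K = 20, 40 and 80, freezing again each round and keeping every domain's earliest assignment. Stop when the additions get too inaccurate.
2. If the errors mostly sit among the newcomers, their links are probably too weak. Require a significant alignment over about 70% of the domain and agreement among several neighbours.
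3. If errors cluster around a few connecting domains, check for bad boundaries, repeats or low complexity, then trim or mask them and rerun.

Don't just flag the strays and keep the K = 80 result, because any damaged old assignments would still look trustworthy. If you need to move on today, use K = 10 and mark the extra 300 as provisional. For stubborn cases, try HMMER or HHsearch against your trusted clusters, or Foldseek if you have structures.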